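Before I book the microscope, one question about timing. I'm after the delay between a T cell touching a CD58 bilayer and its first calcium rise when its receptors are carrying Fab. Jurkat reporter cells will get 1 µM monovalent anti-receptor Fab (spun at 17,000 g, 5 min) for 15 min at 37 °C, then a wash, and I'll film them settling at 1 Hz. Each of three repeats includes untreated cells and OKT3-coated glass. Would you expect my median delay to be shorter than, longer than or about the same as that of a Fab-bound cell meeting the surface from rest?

The two delays would differ if the preincubation left the cells in a different state, so I'm asking whether 15 minutes with Fab at 37 °C could itself start signalling. If it did, cells might arrive primed and fire early, or arrive with fewer receptors and partly emptied calcium stores and fire late.

That would need receptor crosslinking, though. A monovalent Fab in solution occupies receptors without pulling them together, and even at 1 µM it should cause little calcium signalling or downregulation. Your spin removes large aggregates. It wouldn't remove residual F(ab')₂ or small oligomers, but with a properly monovalent preparation I have no reason to assume enough of those to matter. The wash also removes free Fab, so there is little to be deposited on the bilayer as a stimulus.

Your films will show the starting state anyway. Fab-treated cells should come down with the same low, steady calcium signal as untreated ones, and the OKT3 glass confirms that the cells and reporter can respond. Any triggering that depends on CD2 binding CD58 and forming close contacts can only begin on landing. At 1 Hz, timing each cell from its own first contact is ample for delays of roughly tens of seconds to minutes.

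Your cells are effectively Fab-bound cells meeting the surface from rest, so I'd expect about the same median delay.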